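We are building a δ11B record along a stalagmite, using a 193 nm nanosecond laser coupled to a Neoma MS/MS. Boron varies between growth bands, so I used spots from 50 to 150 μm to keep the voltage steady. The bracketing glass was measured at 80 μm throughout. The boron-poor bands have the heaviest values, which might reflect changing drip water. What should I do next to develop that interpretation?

Such a pattern can arise when weak bands get wide spots while the glass spot stays fixed. With your equipment, a carbonate beam larger than the glass beam raises δ11B, reversing the fall expected from plasma loading and older spectrometers. Your 150 μm spots have about 3.5 times the standard's area, so test the pattern before invoking drip water.

First, flag every spot more than 10 μm wider than the glass beam. Spots smaller than the glass beam are unlikely to carry this bias.

Next, select one diameter from the poorest band, aiming for about 40 mV of 11B on 10^11 Ω amplifiers. Rerun rich bands, poor bands and glass at that size, sharing fluence, repetition rate and mode. Let voltage and ablated mass differ, because diameter is what needs to agree. Verify accuracy with known carbonates of similar texture and B/Ca.

Avoid rescuing the old values with a borrowed correction. Support for the rise is still narrow, and its size changes with material. If the heavy bands survive the rerun, you can start interpreting them.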